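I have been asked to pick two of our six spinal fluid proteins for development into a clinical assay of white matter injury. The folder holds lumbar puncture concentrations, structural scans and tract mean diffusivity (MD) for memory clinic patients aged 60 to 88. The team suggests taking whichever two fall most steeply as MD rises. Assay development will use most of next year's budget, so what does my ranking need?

I should refit each protein's model with ventricular size added before ranking anything. I'll regress ventricular volume on intracranial volume, call the standardized residual V, and compare MD ~ protein + covariates with and without V in the same patients. Large ventricles may dilute proteins while fluid contaminates white matter voxels, so my steepest slopes could reflect anatomy, even with anisotropy masking and white matter volume adjustment. I'll favor candidates whose coefficients hold, checking their confidence intervals. Those that shrink substantially might still track degeneration, but I can't separate them from ventricular enlargement.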